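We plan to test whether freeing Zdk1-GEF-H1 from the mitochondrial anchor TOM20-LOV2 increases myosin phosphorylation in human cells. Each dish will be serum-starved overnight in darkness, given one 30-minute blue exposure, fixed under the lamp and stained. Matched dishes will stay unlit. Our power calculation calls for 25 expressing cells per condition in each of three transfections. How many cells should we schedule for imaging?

A switch that starts well is easily assumed to complete its cycle, although later steps have requirements of their own. This anchor releases GEF-H1 efficiently yet retrieves it poorly, probably because of aggregation. Even a version containing moxBFP between coiled-coil linkers recovers in only about half of cells after long illumination. A reversal experiment therefore needs at least double the cells.

For that loss to matter, however, some measurement must depend on cargo going back. These dishes are lit once and fixed with the light still on. Their anchors might well have failed at recapture, but the phosphorylation is preserved before recapture would begin.

The plain anchor suffices for this one-way increase. Keep it, and image the calculated 25 lit and 25 unlit cells per transfection, making 150 in all.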